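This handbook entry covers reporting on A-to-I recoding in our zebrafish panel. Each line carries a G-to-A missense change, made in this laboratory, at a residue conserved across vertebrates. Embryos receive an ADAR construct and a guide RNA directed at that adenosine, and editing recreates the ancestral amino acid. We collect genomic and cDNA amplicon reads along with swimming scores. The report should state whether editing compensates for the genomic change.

A hasty report would mistake edited reads for recovered function, so include both measurements.

1. Confirm where the site came from. At naturally conserved sites, restoring an ancestral residue shows only that G was once tolerated. Those sites call for bounding how many must prefer G if editability has no value, then testing for the implied substitutions. Labs disagree on the cephalopod rates, so such work needs checks of species sampling and ancestral editing calls. Here we made the mutation and supplied the editing. Selection never maintained it, so the ordinary rescue analysis applies.

2. Verify each genotype, because a wild-type allele contributes G reads that resemble editing.

3. Calculate editing as G/(A + G) in cDNA. Compare it with embryos given a nontargeting guide, which reveal the background.

4. Compare swimming in treated mutants, control mutants and wild-type siblings across independent clutches, because clutches vary.

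5. Report compensation where editing rises and swimming moves toward wild type, since that is the repair the experiment was designed to detect.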